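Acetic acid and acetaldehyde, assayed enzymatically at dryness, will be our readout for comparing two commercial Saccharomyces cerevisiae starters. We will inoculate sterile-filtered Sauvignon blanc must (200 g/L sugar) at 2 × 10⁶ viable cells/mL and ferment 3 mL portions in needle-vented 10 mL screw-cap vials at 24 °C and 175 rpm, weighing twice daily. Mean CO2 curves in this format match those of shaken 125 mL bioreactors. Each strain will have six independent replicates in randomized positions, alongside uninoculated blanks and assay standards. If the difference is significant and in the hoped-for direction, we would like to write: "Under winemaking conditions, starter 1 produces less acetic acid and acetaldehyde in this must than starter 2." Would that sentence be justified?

Replication, randomization and assay standards should establish whether the starters differ in these vials. The sentence extends that difference to winemaking, so the vials must reproduce the conditions that govern these two compounds.

Matching CO2 curves show that sugar is consumed at a similar rate. However, acetic acid and acetaldehyde represent so little of the carbon that either could change severalfold without visibly altering weight loss.

Both depend on redox balance, which makes oxygen relevant. Unless purged, the 7 mL headspace holds about 2 mg of oxygen, or over 600 mg per litre of must, whereas a winery fermentation typically receives around 10 to 20 mg/L. Only part will dissolve, and the roughly 150 mL of CO2 produced will flush the vial. Yet shaking aerates the shallow liquid before that happens, and air can return through the needle near dryness, when yeast can oxidize ethanol to acetaldehyde and acetate.

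This exposure need not affect both starters equally. Strains differ in their response to oxygen, and an earlier finisher may wait longer without CO2 protection before sampling. Acetaldehyde is also highly volatile, so its final concentration reflects evaporation and reuptake as well as production. Uninoculated blanks reproduce none of this yeast-dependent behaviour. The difference could therefore shrink or even reverse in a tank, however significant it is here.

The sentence would not be justified. The supportable version is: "In shaken, needle-vented 3 mL fermentations of this must at 24 °C, starter 1 left lower acetic acid and acetaldehyde concentrations at dryness than starter 2." The words "under winemaking conditions" should await confirmation of both differences in larger, unshaken fermentations with little headspace and an airlock.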